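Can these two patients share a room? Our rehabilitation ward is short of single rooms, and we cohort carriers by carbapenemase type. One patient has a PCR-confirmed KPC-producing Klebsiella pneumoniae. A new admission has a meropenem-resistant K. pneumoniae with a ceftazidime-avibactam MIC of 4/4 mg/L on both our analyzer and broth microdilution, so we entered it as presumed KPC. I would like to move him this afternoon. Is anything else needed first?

Keep them apart until the new isolate has had a carbapenemase PCR or lateral flow test that includes NDM, VIM and IMP. Avibactam does not inhibit these metallo-β-lactamases, yet some active producers test susceptible, apparently because standard media supply too little zinc. Both your methods can share that weakness. KPC is likelier, but record a metallo-β-lactamase as "less likely, not excluded".

If one turns up, do not cohort them, and tell his doctors the susceptible result is unreliable. Check enzyme activity before blaming zinc, since the gene could be broken.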